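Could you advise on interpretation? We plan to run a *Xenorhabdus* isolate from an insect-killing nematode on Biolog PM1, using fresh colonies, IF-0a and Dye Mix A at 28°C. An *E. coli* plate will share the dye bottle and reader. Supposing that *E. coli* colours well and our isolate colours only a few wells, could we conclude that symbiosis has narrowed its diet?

Spoiled dye would be most people's first thought, and your *E. coli* plate would exclude it. However, all your negatives would share one suspension fluid, vouched for only by a different organism. When the common background doesn't suit a species, it can fail dozens of tests for a single reason.

This is reported for *Photorhabdus*, a close relative of your isolate. IF-0a inhibits its growth and respiration by an unknown mechanism, and the tested strains cannot use inorganic nitrogen. Kinship doesn't prove that *Xenorhabdus* behaves likewise, but you could be crediting evolution with an effect of the bottle, so the conclusion would have to wait.

The remedy for *Photorhabdus* is ammonium-free modified M9, with 0.05% Casamino Acids for carbon plates or 20 mM mannose for nitrogen plates. Borrow it for a pilot. Compare that base with IF-0a, holding dye and cell density equal and giving both the amino acids and a sugar your isolate is known to use. Separately, compare ammonium with glutamine to see whether it needs organic nitrogen. Move to M9 if colour is weaker in IF-0a, and otherwise keep the standard fluid.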